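A cell biologist would naturally assume that a good dose of chemical stress will reveal which factors help build stress granules, which are clumps of RNA and protein. Yet in drug-treated prostate cancer cells, the delay caused by androgen receptor knockdown shows only under mild stress. Strong stress probably overrides the missing help.

The general point is that a response driven near its maximum conceals losses upstream.

**Exercise**

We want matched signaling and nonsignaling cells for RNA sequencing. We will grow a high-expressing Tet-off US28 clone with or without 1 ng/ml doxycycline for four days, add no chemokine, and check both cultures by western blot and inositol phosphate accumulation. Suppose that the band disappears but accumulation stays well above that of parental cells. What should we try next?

**Solution**

Here too, a strongly driven response is being used to follow a depletion. Abundant, spontaneously active receptor corresponds to the heavy stress, so signaling should fall much less than protein. Treating the repressed culture as "off" could make US28-responsive genes look unresponsive. The match is imperfect, because there is no added stimulus to weaken.

US28 acts as if most copies were spare, probably because a few nearly saturate the pathway. A tenfold reduction leaves about half the signal, and leaky expression invisible on a blot can still signal strongly. Use a US28 knockout of the clone as the nonsignaling sample. Before sequencing, check that its inositol phosphate counts, divided by total incorporated label, match those of receptor-negative cells.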